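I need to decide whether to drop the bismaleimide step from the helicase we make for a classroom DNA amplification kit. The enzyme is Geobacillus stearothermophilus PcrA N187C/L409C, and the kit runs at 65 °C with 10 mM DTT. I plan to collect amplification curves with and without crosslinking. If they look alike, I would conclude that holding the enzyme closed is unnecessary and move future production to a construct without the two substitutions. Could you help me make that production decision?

Matching curves would not justify removing the cysteines. They spontaneously form a disulfide that holds PcrA in its active conformation, allowing untreated mutant to drive amplification in your 10 mM DTT. Inhibition takes more than roughly 50 mM. Both of your samples could therefore work because they are locked, and the replacement construct would have neither lock.

First find out what unlocked enzyme can do.

1. Divide one lot in two. Reduce one part, remove the reductant and add bismaleimide immediately. Regard the untreated part as at least partly locked.
2. Choose a helicase concentration that limits amplification, and use it for both parts. Excess enzyme could conceal a difference.
3. Collect curves for each in 0, 10, 50 and 100 mM fresh DTT. This is the decisive step, because high DTT opens the disulfide while largely sparing the chemically crosslinked enzyme.
4. Take as your baseline the untreated sample at the dose that inhibits it most while sparing the crosslinked sample. If no dose distinguishes them, try a single-cysteine variant. A wild-type stock is a poorer comparison, since batch variation and any other substitutions could contribute.
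5. If you pretreat, start by trying 100 mM DTT at pH 8 for 30–60 minutes at room temperature. Maintain the selected dose in both reactions, because the bond can return.
6. Before recording the baseline as fully reduced, acid-quench a portion, alkylate it under denaturing conditions and check it by mass spectrometry or a nonreducing gel against oxidized and reduced standards.

Selective loss of untreated activity at high DTT tells you that locking matters. Similar performance in kit buffer tells you only that the disulfide may be an adequate substitute for the reagent there. Judge the bismaleimide step by performance in kit buffer, and keep both cysteines in production unless a properly unlocked enzyme meets the kit's requirements.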